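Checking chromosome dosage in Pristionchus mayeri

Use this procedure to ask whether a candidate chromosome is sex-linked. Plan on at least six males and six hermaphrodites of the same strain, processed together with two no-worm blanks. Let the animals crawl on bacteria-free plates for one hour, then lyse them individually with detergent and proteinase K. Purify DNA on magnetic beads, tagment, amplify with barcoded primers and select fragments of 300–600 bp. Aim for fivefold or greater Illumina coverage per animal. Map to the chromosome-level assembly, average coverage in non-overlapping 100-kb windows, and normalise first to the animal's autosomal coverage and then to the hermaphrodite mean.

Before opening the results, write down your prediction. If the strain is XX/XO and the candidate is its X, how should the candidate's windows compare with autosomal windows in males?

Let's draw the copies first. An XX hermaphrodite has two of each autosome and two Xs, while an XO male has two of each autosome and one X. Dividing by each animal's autosomal coverage removes differences in sequencing depth, so we get an X value of 1 in hermaphrodites and 0.5 in males. The male's sperm don't upset this, because they collectively carry one X for every two autosome sets. Dosage compensation acts on expression, so it leaves our DNA count alone.

Now, can an amplified library from one tiny worm preserve a twofold difference? We start with roughly a thousand or more nuclei, so each locus is present in many copies even after purification losses. At fivefold coverage, a 100-kb window contains 500 kb of sequence, or roughly a few thousand short reads. That puts sampling noise at a few percent. Duplicates and uneven amplification will widen the scatter, but we are looking for a 50% drop across a whole chromosome containing a hundred or more windows, roughly speaking.

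We might also worry that tagmentation and PCR favour certain base compositions. Those preferences should be much the same in both sexes of one strain, so dividing by the hermaphrodite mean largely cancels them. To hide the X, a bias would have to double its representation specifically in males, and we have no plausible mechanism for that here.

So we write down that the candidate's windows in males should sit at about 0.5, against about 1 for autosomal windows, or −1 versus 0 on a log2 scale. The drop should run along essentially the whole chromosome in each male, apart from occasional repetitive or misassembled windows, while hermaphrodites should sit near 1 throughout.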